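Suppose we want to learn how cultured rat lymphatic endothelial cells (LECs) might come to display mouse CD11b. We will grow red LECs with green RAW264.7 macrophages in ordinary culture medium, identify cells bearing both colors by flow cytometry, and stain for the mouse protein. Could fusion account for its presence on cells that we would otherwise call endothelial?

Start with what the cytometer counts. Let H be hybrids, E be macrophages containing red debris, and L be unfused LECs. Among live red singlets, the double-positive fraction is

f = (H + E) / (H + E + L).

First, we need a numerator large enough to study. With one rat line at least, f remains under 0.02 in 10% FBS and reaches roughly 0.3 in BSA medium. Therefore, attach the cells overnight in 5% FBS, wash three times with DPBS, and allow five days in serum-free, low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA.

Second, f rises if L falls. Run co-cultures and LECs alone in both media, and use a viability dye to count live LECs and double-positive cells per well.

Third, CD11b cannot separate H from E, because macrophages already express it. Examine 50–100 Hoechst-stained candidates against starved LECs. Red puncta indicate E, while multiple intact nuclei in a uniformly two-colored cytoplasm indicate H.

If BSA raises H + E and most candidates belong to H, keep that medium and score mouse CD11b on the confirmed hybrids.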